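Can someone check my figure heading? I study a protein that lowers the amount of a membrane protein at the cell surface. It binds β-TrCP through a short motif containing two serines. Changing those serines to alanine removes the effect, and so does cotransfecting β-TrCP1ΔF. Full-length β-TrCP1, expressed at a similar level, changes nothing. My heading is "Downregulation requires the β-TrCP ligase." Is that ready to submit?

**Best answer:** For now, write "Downregulation requires an intact motif and is blocked by a motif-binding fragment." Your mutation destroys the site and ΔF covers it, so either could exclude some other partner. The full-length control doesn't settle this, since it might let go where ΔF stays bound.

To earn your heading, knock out both β-TrCP1 and β-TrCP2, then add the receptor back. Run empty vector, wild-type protein and serine mutant in parental, knockout and restored cells. Divide each readout by the empty-vector value from the same background, measuring surface and total target separately.

If knockout brings wild type to the mutant's level and add-back reverses this, the motif-dependent effect needs the ligase in your cells. If wild type still outperforms the mutant, a ligase-independent role is supported.

You can start with independent siRNAs, checking depletion and a known substrate, but surviving activity only "persists after knockdown." Leftover ligase may suffice. This advice rests on HIV-1 Vpu, where labs disagree, so let your own cells decide.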